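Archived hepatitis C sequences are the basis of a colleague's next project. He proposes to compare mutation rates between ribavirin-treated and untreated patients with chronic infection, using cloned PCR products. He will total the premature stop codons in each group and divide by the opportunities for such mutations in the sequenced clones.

His totals could count one mutation repeatedly. Counting identical stops once per patient is reasonable for tens of single genomes from acute hepatitis C, but nobody has validated it for clones or chronic infection.

He should first give editing sites their own rate, because stops arise there independently, as at HIV-1 APOBEC3 sites. Other repeats count once if restricted to one patient and far above chance, calculated as clones sequenced times the substitution's typical rate. Remaining repeats need separate analysis and, like edited ones, evidence of shared ancestry before merging. He should then compare groups using both merged and original counts.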